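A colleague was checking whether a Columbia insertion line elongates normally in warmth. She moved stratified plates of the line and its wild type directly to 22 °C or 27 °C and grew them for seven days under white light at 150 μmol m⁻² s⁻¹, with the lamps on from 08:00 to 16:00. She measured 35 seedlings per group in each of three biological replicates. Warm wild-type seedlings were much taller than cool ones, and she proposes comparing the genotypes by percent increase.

The usual approach is to warm seedlings from germination under ordinary bright lamps, and its flaw is that wild type may then barely respond, leaving little to compare a mutant against. That happens in continuous light or long days, where CRY1 masks the response of young seedlings. In those photoperiods, one would dim to about 10 μmol m⁻² s⁻¹, or provide four cool days before warming at 100.

Her lamps, however, were on for only eight hours a day. With such long nights, wild type can reach about three times its cool length even at 150, and her own controls show a clear response. She has no reason to dim the cabinet or repeat the experiment with pre-growth.

The analysis should proceed as proposed. For each genotype and replicate, she should calculate 100 × (L27 − L22)/L22 from mean lengths, then divide the insertion line's value by the wild-type value. She should report the lengths themselves as well, since a taller baseline reduces a percentage, and state the growth conditions with her conclusion.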